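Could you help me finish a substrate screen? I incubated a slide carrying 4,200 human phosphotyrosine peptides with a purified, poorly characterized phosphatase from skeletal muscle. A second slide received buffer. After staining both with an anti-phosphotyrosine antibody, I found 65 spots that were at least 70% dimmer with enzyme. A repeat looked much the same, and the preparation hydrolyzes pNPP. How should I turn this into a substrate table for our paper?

Hold the table until you have shown that the dimming depends on catalysis and that the leading peptides yield product in solution. Enzyme stuck to a spot can hide phosphotyrosine from the antibody, and a contaminant can alter the peptide. Both can be reproducible and sequence-selective, so your repeat and the pNPP result exclude neither.

1. Most importantly, run a catalytic mutant at the same concentration as active enzyme, alongside buffer. For well-stained spots, calculate loss = 1 − (treated signal / buffer signal). An inactive protein can give even more hits than an active one. Investigate shared hits before discarding any, because cysteine mutants can trap real substrates.

2. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Each should preserve signal. Both can also prevent active-site binding, so protection leaves masking possible.

3. Probe treated slides with an antibody against your phosphatase. Staining at hit spots reveals retained protein.

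4. Before phosphotyrosine staining, strip treated and buffer slides in 6 M and then 3 M urea for 20 minutes each, and wash with water. Signal that returns was masked. Persistent loss supports a chemical change.

5. Incubate the enzyme with soluble versions of your top hits, a randomly chosen non-hit and a known substrate. Stop reactions at several times with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. This is your direct evidence: hits should yield product and the non-hit should not.

6. Fit initial rates to v = kcat[E][S]/(KM + [S]) at concentrations spanning KM, and compare kcat/KM with related phosphatases. The slide only ranks what was printed, so if even the best peptide turns over poorly, use structural similarity to choose non-protein substrates to test.

For now, describe the 65 as candidate substrates showing reduced antibody signal, and treat any motif as provisional.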